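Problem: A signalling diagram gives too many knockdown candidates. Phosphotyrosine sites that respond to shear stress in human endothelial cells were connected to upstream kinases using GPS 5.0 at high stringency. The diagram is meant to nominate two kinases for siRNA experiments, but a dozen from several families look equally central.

Each connection is a prediction that survived a cutoff. When models favour the same sites, perhaps heavily studied ones, strict filtering leaves mostly shared connections. GPS 5.0 tyrosine kinases overlap more as stringency increases, even across families.

Rebuild the substrate sets over all known phosphotyrosines at 15%, 9% and 4% false-positive rates. Count kinases sharing at least half their combined sites with another. Redraw using the lowest count with sufficient coverage, probably at 15%, and merge unresolved kinases. Before ordering siRNAs, check whether frequently catalogued sites attract more kinases, which suggests study bias.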